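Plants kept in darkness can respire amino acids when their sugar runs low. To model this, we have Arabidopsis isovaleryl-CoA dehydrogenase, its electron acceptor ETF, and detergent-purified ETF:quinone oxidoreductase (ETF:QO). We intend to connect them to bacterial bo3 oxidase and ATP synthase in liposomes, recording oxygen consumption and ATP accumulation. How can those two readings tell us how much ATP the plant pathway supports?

Oxygen consumption counts electrons reaching the oxidase. ATP depends on where the translocated protons return. At steady state, with n protons needed per ATP:

ATP synthesis rate = (proton translocation rate − leak rate) / n.

A large leak can therefore erase ATP synthesis while respiration continues. This probably explains why ETF:QO added to finished vesicles can carry electrons yet suppress ATP output. For bacterial enzyme, trouble can begin around 0.5 µM, although the NADH dehydrogenase NDH-2 is tolerated at 1 µM. The plant enzyme's limit needs checking.

Whether detergent or insertion is responsible is unknown, but both possibilities lead to one remedy: insert ETF:QO first, then remove detergent so that the membrane seals around all three proteins.

Accordingly, form 100 nm DOPC/DOPG/DOPE/cardiolipin liposomes (60:20:10:10 by weight, with 15 nmol ubiquinone-10 per mg) in 10 mM HEPES pH 7.8 and 50 mM KCl. Loosen 400 µL at 10 mg/mL with 0.5% sodium cholate for 10 minutes on ice. Introduce roughly 200 µg synthase, 35 µg oxidase and 120 µg ETF:QO successively. After 15 minutes at 4 °C in 500 µL, desalt on a cold column, sediment for an hour at 100,000 × g, and take up in 200 µL.

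Run reactions at 32 °C containing 3 mg/mL lipid, 2 mM ADP, 10 mM phosphate, 12.5 mM magnesium chloride and about 4 µM each of ETF and dehydrogenase. Add 5 mM isovaleryl-CoA last.

Now isolate each term. NDH-2 with NADH bypasses the plant enzymes, so matching ATP output with and without incorporated ETF:QO argues against extra leak. Substrate-dependent oxygen uptake tests electron supply. Gramicidin collapses the gradient, giving:

Coupled ATP = ATP without gramicidin − ATP with gramicidin.

This difference may be only about a hundredth of the theoretical yield. If it is zero despite good coupling, check dehydrogenase turnover, since slow pumping may not outrun even ordinary leak.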